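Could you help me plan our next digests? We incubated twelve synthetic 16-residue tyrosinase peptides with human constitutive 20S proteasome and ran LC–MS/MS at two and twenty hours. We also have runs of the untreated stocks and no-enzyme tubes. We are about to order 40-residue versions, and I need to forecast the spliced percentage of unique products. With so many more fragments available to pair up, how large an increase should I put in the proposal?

Your products come from end fragments, which need one cut, and interior fragments, which need two. End fragments are more plentiful and probably feed splicing preferentially. Lengthening adds only interior, so you should forecast a decrease.

Start with the two-hour data, which limit product re-entry, and subtract the no-enzyme identifications. Then search your stocks for faulty chains, particularly deletions, and reject products with matching junctions. Once digested, those chains mimic splicing while escaping your controls. Confirm important hits using a separate synthesis.

Call any product terminal if either part contains the substrate's first or last residue, and flag uncertain mappings. Calculate the spliced fraction separately for terminal products, T, and internal products, I. The overall share is wT + (1 − w)I, where w is the terminal fraction of all unique products.

Until you have your own values, use T = 0.5 and I = 0.13. Assuming w is 0.1–0.3 at 40 residues gives about 17–24%. The direction is firmer than these numbers, so pilot a few long peptides to measure w and see whether T and I hold.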